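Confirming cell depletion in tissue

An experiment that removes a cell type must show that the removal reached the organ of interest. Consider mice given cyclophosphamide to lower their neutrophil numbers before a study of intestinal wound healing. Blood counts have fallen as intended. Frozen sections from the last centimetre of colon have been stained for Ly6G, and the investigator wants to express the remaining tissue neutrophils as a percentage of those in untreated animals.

The sections come from distal colon, where absorptive epithelial cells themselves make abundant Ly6G, even in health. Proximal epithelium makes little or none. Distal staining can therefore persist after neutrophils have gone, making successful depletion look like failure.

Stain further sections for neutrophil elastase, EpCAM and DNA. Set aside EpCAM-positive cells first, then count the remaining elastase-positive cells, checking some for ring-shaped or lobed nuclei. Compare wounded tissue too, because healthy colon has few neutrophils to deplete. Epithelial staining has been characterised in few settings, so test your antibody on healthy proximal and distal tissue.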